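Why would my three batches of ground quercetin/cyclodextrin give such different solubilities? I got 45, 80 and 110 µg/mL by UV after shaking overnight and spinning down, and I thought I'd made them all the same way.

My best bet is that much of the spread comes from the solubility test, particularly fine particles surviving the spin. Ground quercetin can stay suspended and inflate the UV reading. Spin again, pass the supernatant through a 0.1 or 0.22 µm low-binding filter, discard the first millilitre or two and dilute immediately into 50% methanol. Read near 370 nm against standards in the same solvent. If the batches converge, you have your answer.

Next I'd suspect real differences in grinding. Time, force, batch size and humidity change how much quercetin becomes amorphous, and that material supersaturates and then recrystallises at a variable rate, so an overnight reading can catch each batch at a different stage. Sample at 0.5, 2, 6, 24 and 48 hours. Different early values that settle to one plateau point to this, and powder X-ray diffraction can confirm it. Fix the batch mass and grinding time, and store the powders over desiccant.

The amount of cyclodextrin in each tube also matters, because it sets how much quercetin dissolves. Adding an unmeasured excess of powder can therefore give different answers from identical batches. Use the same weighed mass and volume, make sure solid remains, and check drug content by fully dissolving a sample of each batch in aqueous methanol or DMSO.

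Quercetin also oxidises during overnight shaking, especially at pH 7 and above. A falling 370 nm band with growth around 290 to 330 nm is the warning sign. Use a buffer at pH 4 to 5, wrap the tubes in foil and hold them at 25 °C.

Before making more, test all three batches in triplicate on the same day, alongside an unground mixture. Scatter within a batch implicates the test or poor mixing, while tight replicates that still differ implicate the preparation. In that case, switch to timed ball milling or kneading with a measured amount of aqueous ethanol, which is easier to reproduce than dry hand grinding. Ball impacts can degrade fragile drugs even in a cooled jar, and diffraction won't reveal the loss. High-melting quercetin may well be fine, but if you mill, check the first batch's content by HPLC against the unground mixture.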